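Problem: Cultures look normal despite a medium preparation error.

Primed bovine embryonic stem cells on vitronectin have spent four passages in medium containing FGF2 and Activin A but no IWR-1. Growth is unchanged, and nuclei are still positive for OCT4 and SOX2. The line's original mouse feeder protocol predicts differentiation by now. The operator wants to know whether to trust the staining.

Action: Repeat the omission deliberately, crossed with WNT activation. Give two adapted lines 2.5 µM IWR-1, 3 µM CHIR99021, both or neither for four to five passages, with withdrawal on feeders as a positive control. If only that control and CHIR99021 alone lose the markers, your staining is credible. The old protocol misleads here because IWR-1 probably counters WNT supplied by feeders. Experience elsewhere is mixed, so rely on this check, and verify long-term stability, karyotype and differentiation capacity before dropping IWR-1 for good.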